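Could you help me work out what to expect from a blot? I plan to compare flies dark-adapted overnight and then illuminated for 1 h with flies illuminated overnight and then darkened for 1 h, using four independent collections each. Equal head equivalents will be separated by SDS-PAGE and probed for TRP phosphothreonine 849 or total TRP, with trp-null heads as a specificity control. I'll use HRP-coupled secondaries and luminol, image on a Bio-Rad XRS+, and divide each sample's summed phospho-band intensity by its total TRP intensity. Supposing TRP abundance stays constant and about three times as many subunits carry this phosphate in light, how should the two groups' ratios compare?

Let's start with what we divide. The phospho signal is the amount of TRP, times the fraction phosphorylated at threonine 849, times an antibody and exposure factor. The total signal is the amount of TRP times a different factor. If both groups share a membrane and exposure for each antibody, those factors cancel when we compare groups, leaving the fold change in phosphorylated fraction.

Now, does the light we collect track the protein? Strong bands can exhaust luminol or saturate pixels, which would compress the difference, while oversubtracting background from a faint dark-group band would inflate it. To flatten threefold to nothing, we would need both phospho bands near the ceiling. The XRS+ uses a cooled CCD with a wide linear range and can flag saturated pixels, so a threefold span is undemanding. Total TRP is equal across groups, so any compression there affects both alike. A short dilution series of illuminated extract would reveal substrate depletion, but at sensible loads we expect only modest distortion.

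We might also wonder whether the overnight treatment lingers, since each group spends just an hour in its final condition. To erase the contrast, phosphate turnover would have to take about that long or longer. Light-driven phosphorylation in these photoreceptors works on a scale of minutes, so the final hour should dominate. We just need to preserve that state by harvesting the darkened flies under dim red light and freezing or denaturing promptly.

So we expect the flies illuminated for the final hour to have a phospho-to-total ratio about three times that of the flies darkened for the final hour. Setting the light group to 1 puts the dark group near 0.33, with similar total TRP and no TRP bands in the null heads. These values give relative phosphorylation, without telling us the absolute percentage of subunits modified.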